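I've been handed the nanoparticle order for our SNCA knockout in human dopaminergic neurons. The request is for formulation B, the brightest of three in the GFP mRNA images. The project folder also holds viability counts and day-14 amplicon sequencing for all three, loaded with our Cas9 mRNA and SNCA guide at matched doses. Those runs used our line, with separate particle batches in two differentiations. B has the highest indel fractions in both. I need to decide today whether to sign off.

What does this order rest on? If it were only the green images, I would wait. A particle that excels with a short reporter transcript can fall behind when it carries Cas9 mRNA and a guide, so the dimmer candidates would deserve an editing comparison.

They have already had one. All three carried our actual RNAs into our own neurons, and the harvest was late enough for indels to accumulate. I am not extrapolating from one cargo to another, and the repeat with new particles and cells is done as well.

That leaves the ordinary purchasing check. I'll divide B's mean indel fraction by the runner-up's within each differentiation, at the same dose, and read the viability counts alongside. A lead beyond batch variation with acceptable survival settles it. A near tie would come down to toxicity and price.

Another plate would take two weeks to answer a question the folder already answers. Unless that quick check shows a problem, I'll sign for B today and attach the sequencing as justification.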